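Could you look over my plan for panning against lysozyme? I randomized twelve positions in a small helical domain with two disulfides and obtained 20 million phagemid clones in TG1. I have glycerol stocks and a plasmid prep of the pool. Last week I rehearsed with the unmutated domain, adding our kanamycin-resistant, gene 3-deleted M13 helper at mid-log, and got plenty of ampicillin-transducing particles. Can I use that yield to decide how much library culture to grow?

An estimate from the parent could be several orders of magnitude too high. Libraries like yours can yield very poorly after superinfection, possibly because phagemids encoding harmful variants spread between producers through F pili. That mechanism is unproven and the evidence is narrow, so first superinfect small cultures of parent, library and an equal mixture. If the library yields well, keep your plan. A mixture yielding far below half the parent's titer indicates that the library suppresses other cells.

If the library yields poorly, produce it in cells without pili:

1. Transform F-negative DH5alpha with helper DNA, since helper phage cannot infect it, and make the cells electrocompetent.
2. Electroporate your plasmid pool. Aim for 60 million transformants, which retains about 95% of equally abundant clones.
3. Let the cells recover, then grow them overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
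4. Titer the supernatant on TG1, expecting 10^10 to 10^11 ampicillin-resistant units per mL.

After each selection, infect TG1, purify the plasmids and repeat from step 2.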